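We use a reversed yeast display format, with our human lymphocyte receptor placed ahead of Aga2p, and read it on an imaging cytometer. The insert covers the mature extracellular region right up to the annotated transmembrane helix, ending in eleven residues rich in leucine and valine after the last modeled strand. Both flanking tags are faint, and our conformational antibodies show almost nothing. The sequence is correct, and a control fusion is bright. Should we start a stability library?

Test a shorter insert first. Those eleven hydrophobic residues could, like a leftover signal peptide, hold the whole fusion inside the cell, suppressing both tags and antibody binding in either orientation. Delete them, perhaps at an exon junction, keeping structural cysteines and needed epitopes. Induce both versions three times and image with identical settings. Divide each geometric mean by the trimmed value: low tag ratios mean poorer display, and still lower antibody ratios suggest poorer folding. This effect rests on one protein, so check yours. Mutagenize the trimmed insert only if binding remains weak.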